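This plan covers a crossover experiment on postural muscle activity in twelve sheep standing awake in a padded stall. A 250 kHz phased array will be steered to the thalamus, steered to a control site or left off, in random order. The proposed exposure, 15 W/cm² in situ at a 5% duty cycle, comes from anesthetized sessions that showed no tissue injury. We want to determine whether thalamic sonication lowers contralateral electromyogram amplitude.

A tolerance session will precede the crossover, because exposures that spare tissue can still make conscious sheep toss their heads, obscuring small amplitude changes. Each animal will receive ten-second tests along both beam paths, with output reduced after every reaction until neither path disturbs it. That individual level will serve for both active conditions.

We anticipate roughly 5 W/cm², but this estimate is unverified for our stall and array, so the tests take precedence. Efficacy at the reduced level will require a reversible contralateral decrease found only with thalamic targeting.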